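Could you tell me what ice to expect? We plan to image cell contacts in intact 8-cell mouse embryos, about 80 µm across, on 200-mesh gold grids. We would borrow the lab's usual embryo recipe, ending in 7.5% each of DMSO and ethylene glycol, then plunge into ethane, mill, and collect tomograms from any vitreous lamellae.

With a borrowed recipe, I first ask what size of specimen it was made for. If yours is much smaller, it can carry needless cryoprotectant and lose contrast while the ice looks perfect. That happens with isolated blastomeres of this stage, which need only 2.33% of each.

Your embryos stay whole, though, and are exactly what the 7.5% recipe is meant for. Expect vitreous lamellae, with some loss of contrast as the ordinary price of freezing something so thick. Go ahead with the usual series in KSOM: 1.75% of each for 3 minutes, 2.33% for 3, 3.5% for 6 and 7.5% for 3, then blot and plunge.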